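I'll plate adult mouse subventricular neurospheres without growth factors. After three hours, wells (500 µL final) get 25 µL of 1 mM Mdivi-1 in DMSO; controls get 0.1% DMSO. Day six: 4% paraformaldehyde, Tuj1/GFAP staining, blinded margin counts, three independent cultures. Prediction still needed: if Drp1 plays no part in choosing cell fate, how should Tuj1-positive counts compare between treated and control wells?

Treated wells will probably have far fewer Tuj1-positive cells even if Drp1 has no role in fate, because the vehicles are unmatched. Adding 25 µL to a final 500 µL gives 50 µM Mdivi-1 but also 5% DMSO, fifty times the control level. Six days in that much solvent is likely to kill many cells and suppress outgrowth, lowering GFAP counts too.

Mdivi-1 itself might kill young neurons, but any such loss would be inseparable from the solvent damage.

Make a 50 mM stock and dilute it 1:1,000 in medium, giving both groups 0.1% DMSO. Then score Tuj1 as a fraction of total nuclei, with a cell-death marker alongside.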